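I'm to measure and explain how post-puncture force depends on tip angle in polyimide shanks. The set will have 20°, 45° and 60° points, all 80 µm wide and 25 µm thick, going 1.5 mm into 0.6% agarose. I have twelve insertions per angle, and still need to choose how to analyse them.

A smooth series of shapes needn't give a smooth series of responses. Materials can switch between ways of failing, and an average across the switch describes neither. Sliding contact adds its own load on top.

My 60° tips sit where both kinds of fracture occur. Their mean could suggest a moderate penalty when some insertions have almost none and others a large one.

Straight cracks tend to run at nearly constant force, whereas conical ones compress the agarose and can give slopes tens of times higher. Reports from different labs conflict, so I need to see what mine do. I'll film with DiI, 2 mg/mL in ethanol, and divide each trial's slope after puncture by its slope before. Ratios above about 0.3 hint at cones, but friction raises them too. I'll therefore log withdrawal force, classify by the images, and average only within each crack type.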